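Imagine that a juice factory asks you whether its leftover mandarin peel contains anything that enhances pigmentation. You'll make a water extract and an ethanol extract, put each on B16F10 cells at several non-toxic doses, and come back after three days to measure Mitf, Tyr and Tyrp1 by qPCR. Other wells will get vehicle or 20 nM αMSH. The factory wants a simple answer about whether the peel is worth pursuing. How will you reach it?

Most of us would check the positive control, compare peel with vehicle, and say no if nothing moved. The trouble is that a melanogenic extract can leave all three genes unmoved in monoculture while that control performs perfectly well. Supply a little αMSH, or some keratinocytes, and the same extract can raise all three. We know this for just one formulation, so for peel you find out by testing.

Take each extract near its non-toxic limit and give it together with 0.2 nM αMSH. We call that priming. Keep your original wells, and add some with only 0.2 nM αMSH. Those should look like vehicle, and if they don't, turn the dose down. At 72 hours, work out two to the minus ΔΔCt against β-actin, comparing primed peel with priming alone.

Now, what do you tell the factory? If peel works alone, you can forget priming. If it works only in combination, say "active with priming" and confirm by measuring melanin at three to five days. If both are flat, try HaCaT co-culture with mouse-specific primers before you tell them no.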